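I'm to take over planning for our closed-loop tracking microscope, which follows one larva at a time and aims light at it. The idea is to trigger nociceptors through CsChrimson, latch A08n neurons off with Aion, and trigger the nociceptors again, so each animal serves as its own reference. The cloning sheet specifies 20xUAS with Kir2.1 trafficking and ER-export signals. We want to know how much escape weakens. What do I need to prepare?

A quick paired plot would look convincing while starting from the wrong level. In these neurons, that construct impairs the response before any activating blue light, and blue light then lowers it further. Using each larva as its own reference cannot reveal a deficit present in both readings.

My main job is therefore to change the cloning sheet to 5xUAS, which still silences. I'll use pUAST-attB at attP2. If we were using KCR1, I'd stay with the validated 20xUAS stocks, whose unlit memory is normal, and budget for developmental deaths with pan-neuronal expression. That doesn't justify 20xUAS for Aion.

I also need two more crosses, giving driver-only and effector-only larvae with the same CsChrimson transgenes. All three genotypes will grow in the dark at 25 °C on yeast paste with 5 mM all-trans-retinal. I'll transfer them under dim red light at about 96 hours after egg laying.

The first session will compare their escape responses with Aion unactivated. If my experimental animals stand apart, I shouldn't rush back to cloning, since light from the room or the microscope might be opening the channel. I'll exclude stray light, apply closing light and retest. If that restores behavior, I'll improve the rig's light control. If it doesn't, I'll try lower expression and compare again.

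Then I can program the sequence. It will test escape, deliver 460 nm at 0.08 mW/cm² for about 30 seconds, test again, deliver 595 nm at 7 mW/cm², and test once more. The weak blue light opens Aion without setting off CsChrimson. I'll put 30 seconds of darkness between steps so that CsChrimson recovers.

Once the line matches both controls at baseline and shows inhibition followed by recovery, I'll keep it and collect the paired measurements.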